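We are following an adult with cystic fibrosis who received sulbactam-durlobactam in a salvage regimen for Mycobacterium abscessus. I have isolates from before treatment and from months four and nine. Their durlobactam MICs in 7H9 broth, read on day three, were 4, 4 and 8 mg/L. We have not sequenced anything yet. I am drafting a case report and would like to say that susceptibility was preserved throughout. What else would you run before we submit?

Hold that sentence until you have agar MICs. Your values fit preserved susceptibility, but they equally fit PonA1 loss, which can multiply the durlobactam MIC by more than sixteen on agar while at most doubling it in 7H9.

First, make 48-well 7H10 plates with no-drug wells and serial twofold concentrations from 1 mg/L up to at least 128 mg/L. Bring all three isolates and the type strain to OD600 0.05, and place 15 µL in each well. Settle how you will score haze and stray colonies, then read after five days at 37 °C, validating those conditions in your lab. The type strain should come out near 8 mg/L.

Next, divide the month-four and month-nine agar MICs by the pretreatment agar MIC. Describe a fourfold or larger increase as reduced susceptibility once a separate run confirms it.

Finally, sequence any shifted isolate with the baseline to establish relatedness and examine *ponA1*, although resistance can occur with that gene intact. Publish both sets of MICs, noting that their bearing on combination therapy and outcome is not established.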